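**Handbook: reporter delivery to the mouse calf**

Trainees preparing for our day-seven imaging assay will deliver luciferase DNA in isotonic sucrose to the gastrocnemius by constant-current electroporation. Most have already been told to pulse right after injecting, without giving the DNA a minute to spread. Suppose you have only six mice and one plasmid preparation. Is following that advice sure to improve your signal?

The benefit is established for this preparation. Expect about twice the expression you would get after a one-minute wait, though individual muscles will vary around that figure.

1. **Prepare the stimulator first.** Select five 4 ms square pulses, 50 mA and a 120 V limit, so that nothing needs adjusting once the DNA is in.
2. **Load DNA at 2 µg/µL in 10% sucrose.** Sucrose lowers local conductance, whereas saline raises it.
3. **Place the needle in the anesthetized mouse.** Use the one with two 2 mm electrodes spaced 1 mm apart, and stop when the first is through the fascia, leaving room to advance.
4. **Inject 50 µL, advance 2 mm and fire at once.** Advancing centers the electrodes in the bolus. Speed matters most, probably because recovering conductance weakens the field produced by a fixed current.
5. **Log the voltage.** It gives you the conductance for that delivery, G = I/V.

You need not spend animals on a delayed comparison group. Pulse all six immediately.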